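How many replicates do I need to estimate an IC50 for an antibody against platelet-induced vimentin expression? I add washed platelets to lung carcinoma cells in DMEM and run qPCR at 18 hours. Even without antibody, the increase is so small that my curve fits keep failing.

Try enlarging the uninhibited response before adding replicates. Calcium in DMEM may be shrinking it by letting platelets activate prematurely. Titrate EGTA from 0 to 3.5 mM in 0.5 mM steps, adding it just before the platelets. Expect any benefit near 2 mM, roughly equal to the calcium, and little induction beyond 3 mM. This is not well established, so verify the gain yourself. Fit your antibody curve at the best dose that preserves baseline expression, attachment and TGF-β responsiveness, after checking that antibody binding does not require calcium.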